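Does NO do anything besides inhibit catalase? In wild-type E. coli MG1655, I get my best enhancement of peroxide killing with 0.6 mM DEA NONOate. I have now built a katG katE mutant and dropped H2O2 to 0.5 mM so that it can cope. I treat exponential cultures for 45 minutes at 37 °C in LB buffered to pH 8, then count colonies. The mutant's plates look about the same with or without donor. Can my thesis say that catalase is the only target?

Not yet. Lower the donor too, and repeat with 0.06 mM donor and 0.5 mM H2O2, even if that donor dose was weaker in wild type. Your result is probably a false negative.

About 0.03 mM donor already blocks respiration fully, which promotes iron reduction and Fenton damage. Catalase needs much more, being roughly half inhibited at 0.06 mM and almost fully inhibited at 0.6 mM. That is why your wild type favored the high dose. However, NO also protects against peroxide. With catalase gone and respiration already stopped, the extra NO adds protection that can cancel the remaining sensitization.

1. Cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2 in the mutant.
2. Because pH and gas loss change NO exposure, find the lowest donor dose that stops oxygen consumption in your vessels, if you can. Cover that dose up to about five times as much.
3. Calculate I = log10[S(both) / (S(donor) × S(H2O2))] for every pair, where S is the surviving fraction. Negative values mean sensitization, and positive values mean protection.
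4. Plot I against donor dose, allowing the curve to turn. At 0.5 mM H2O2, expect sensitization at 0.06–0.15 mM donor and little or none at 0.6 mM. With strongly lethal peroxide, high donor may improve survival.
5. Test the pathway in your catalase mutant. Deleting fre should nearly abolish low-dose sensitization. Deleting both ndh and nuo should make cells hypersensitive to peroxide alone, with low and high donor now protecting.

Write that no other target is detectable only if sensitization is absent throughout the grid. These expectations rest on one strain background and medium, at peroxide levels well above physiological estimates. The protection may come from iron binding, but that is unproven.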